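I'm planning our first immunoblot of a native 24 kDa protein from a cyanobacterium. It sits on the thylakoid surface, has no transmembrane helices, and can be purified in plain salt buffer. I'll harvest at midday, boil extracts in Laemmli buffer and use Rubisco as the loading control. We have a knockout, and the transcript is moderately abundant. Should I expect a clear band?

One thing complicates the forecast: you will only see the sample after it has been through an extreme of temperature. Tolerance varies from molecule to molecule, so an extract can seem healthy after losing the part you care about. In crude yeast membranes, for instance, frozen storage reduces the activity of a proton pump while other enzymes keep supplying a signal.

Rubisco could likewise look excellent while your target fades, and you might wrongly infer that the transcript is barely translated. For your protein this is only a suspicion. However, boiling in SDS can erase the band of bacterial ComFC, which is also small, membrane-associated and purified without detergent. Aggregation may be responsible, though that is unproven.

Since lacking transmembrane helices is no guarantee, build the check into this blot. Break wild-type and knockout cells by sonication on ice with protease inhibitors. Add reducing Laemmli buffer, then hold one portion at room temperature for 10–15 minutes and another at 95 °C for five. Load equal amounts promptly. Identify the band by its absence from the knockout, because unheated proteins can migrate oddly. Keep boiling if it does equally well, and omit it if the unheated band is stronger.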